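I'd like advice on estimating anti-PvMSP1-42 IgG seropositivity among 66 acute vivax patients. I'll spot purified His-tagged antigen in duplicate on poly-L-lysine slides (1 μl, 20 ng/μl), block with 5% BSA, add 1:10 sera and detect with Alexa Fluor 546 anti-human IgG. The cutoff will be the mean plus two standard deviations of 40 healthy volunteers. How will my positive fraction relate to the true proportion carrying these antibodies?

Consider what the antigen experiences. About 20 ng, roughly half a picomole, lands on a positively charged surface, adsorbs in assorted orientations and may partly dry before albumin surrounds it. Some molecules will unfold or have epitopes hidden. However, the strongly recognised 19 kDa region is held together by disulfide bonds, and the spot contains hundreds of billions of copies. Nearly all would have to lose their epitopes to silence a good responder, which is unlikely if the protein was properly folded initially.

When serum arrives, the His tag is exposed to antibodies too. It offers one tiny epitope beside the many on a 42 kDa protein, and any ordinary reactivity to it also enters the healthy cutoff. To inflate positivity appreciably, tag binding would have to be stronger specifically in patients who lack MSP1 antibodies. Vivax infection gives little reason to expect that, so an unrelated His-tagged spot would be reassuring but is unlikely to alter the estimate.

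At 1:10, the spot is bathed in roughly 1 mg/mL IgG. Specific antibodies accumulate and largely remain through the washes, while some unrelated IgG sticks as background. Saturation by strong sera cannot change a positive call, but background can hide weak responders. With controls from a comparable, unexposed population, the cutoff should misclassify about 2 to 5% of true negatives. If 15 patients lacked antibodies, that would add less than one false positive on average.

The positive fraction should therefore be a reasonable estimate, more likely slightly low than high because weak responses fall below the cutoff. For illustration, 80% true prevalence, 90% sensitivity and 97% specificity would give about 73% positive. It is best reported as detectable anti-PvMSP1-42 IgG at the time of sampling, with a 95% sampling interval of roughly 10 to 12 percentage points either way.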